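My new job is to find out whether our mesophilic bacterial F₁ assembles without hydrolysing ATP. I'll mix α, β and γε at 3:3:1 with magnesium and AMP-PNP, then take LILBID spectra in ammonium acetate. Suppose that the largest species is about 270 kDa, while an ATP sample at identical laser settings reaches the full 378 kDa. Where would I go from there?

Most people would blame an overly harsh laser, but the ATP sample would show that these settings can deliver whole rings.

What bothers me is that everything hangs on one replacement doing only its advertised job. When several functions depend on the same structure, tampering with one can spoil its neighbours, and I'd charge the whole loss to the one I meant to remove. HIV immunologists meet this when they restore a missing surface sugar to identify antibodies against the bare spot. The mutation shuts out antibodies to a nearby site too, and those get miscounted.

My equivalent is AMP-PNP. If it upsets the ring as well as preventing hydrolysis, I'd report an energy requirement that doesn't exist.

I can't treat analogues as equivalent. The 270 kDa species would fit α₂β₂γε, where AMP-PNP can leave an enzyme that forms full rings with ADP or ATPγS. The third pair is probably especially fussy about the nucleotide site, though other labs' results vary and I must check ours. I'd repeat with ADP, ATPγS and nucleotide-free samples added, using 2 mM nucleotide and MgCl₂ for an hour at 4 °C, and look for 378 kDa in each.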